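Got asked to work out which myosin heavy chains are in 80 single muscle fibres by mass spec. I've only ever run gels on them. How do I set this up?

Digest each fibre and compare isoform-specific peptides by LC-MS/MS. Myosin is so abundant that standard instruments will do.

1. Put each fibre in a low-binding plate well, rinsing forceps between fibres.
2. Heat at 95 °C for 10 minutes in 20 µL of 1% deoxycholate, 100 mM Tris pH 8.5, 10 mM TCEP and 40 mM chloroacetamide, then sonicate.
3. Digest overnight at 37 °C with 50 to 100 ng trypsin, acidify, spin out the deoxycholate and desalt.
4. Run about 200 ng of each digest separately on 20-minute gradients, with blanks to monitor carryover.
5. Search in MaxQuant with match between runs off. Estimate MYH7 (type I), MYH2 (IIa), MYH1 (IIx) and, in rodents, MYH4 (IIb) proportions from unique peptides only, since most are shared.
6. Compare each isoform's unique-peptide coverage and intensity across fibres, since even an absent isoform can yield several unique peptides. Patchy coverage at trace intensity may be background, so don't call a hybrid on that alone.

Pilot eight fibres first, running half of each on your gels to set thresholds for hybrids.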